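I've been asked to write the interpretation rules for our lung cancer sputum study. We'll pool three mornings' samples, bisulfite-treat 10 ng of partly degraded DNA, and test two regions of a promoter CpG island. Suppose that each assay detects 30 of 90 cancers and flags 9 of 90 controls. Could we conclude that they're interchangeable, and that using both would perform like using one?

Those would be matching totals, which tell me nothing about who is in them. If two tests each depend on catching a different rare molecule, they can succeed equally often and still succeed in different people.

Tumor DNA is likely to be a small share of our 10 ng, and breakage can separate the two regions. Calling the assays interchangeable might then understate both our detections and our false alarms. In low-input urine DNA, assays within one island often identify quite different patients, probably because they sample different templates. I can't assume that sputum behaves identically, but I can't assume redundancy either.

I'll write down a forecast beforehand. Independence gives 30 + 30 − 900/90 = 50 cancers. Patients who shed more tumor DNA will tend to be positive in both, so I'll borrow the loosely established urine factor and keep 0.7 of the gain, making 44. For controls, the same arithmetic gives about 15, taking specificity from 90% to roughly 83%.

Then I'll tabulate results patient by patient. With C cancers positive by either assay, our own factor is (C − 30)/20, and I'll bootstrap patients for an interval. Only a value convincingly near zero would support redundancy. Otherwise I'll weigh the added cancers against the added false positives.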